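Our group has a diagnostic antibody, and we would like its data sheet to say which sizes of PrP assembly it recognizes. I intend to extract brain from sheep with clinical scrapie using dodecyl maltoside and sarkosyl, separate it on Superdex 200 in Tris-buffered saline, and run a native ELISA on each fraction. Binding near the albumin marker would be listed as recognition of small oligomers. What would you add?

I would add an independent measure of what those fractions hold. In rodent brain at late disease, certain protease-resistant prions handled this way are held back by the column and reach the albumin position as large multimers. Sheep material may or may not follow suit, and reports already differ from lab to lab, so find out directly.

Prepare 4–48% iodixanol gradients for the unfractionated extract, the late column peak and 15–665 kDa standards. Bring the samples to the density of the uppermost layer and spin at 200,000 × g for an hour at 4 °C. Assay each fraction by both ELISA and denaturing PrP blot, so that you can compare binding with the amount present.

Include the slow fractions. Real small oligomers can be the dominant form after in vitro amplification and, in some hands, early in infection, although a gradient can miss scarce ones. Any supporting light-scattering peak needs a detergent-only control, since micelles scatter near albumin too.

List oligomer recognition on the data sheet only if binding tracks slowly sedimenting PrP.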